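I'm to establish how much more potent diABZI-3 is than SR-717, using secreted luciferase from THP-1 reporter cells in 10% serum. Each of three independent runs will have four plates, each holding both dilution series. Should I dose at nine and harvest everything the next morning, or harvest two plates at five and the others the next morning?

A single harvest puts two different things under one customary condition, and whichever it suits will be flattered. I remember that a plant enzyme can cut chitin yet seem inactive on related signalling molecules, possibly because the routine acidity suits only the first reaction.

My customary condition is overnight incubation. Late readings favour the slower agonist, so I could mistake a gap peculiar to that hour for a constant.

I'll split the harvest, because an agonist potency ratio can change by tens of times between 8 and 24 hours. Both harvests need full curves, with room for a hundredfold shift. I'll also compare the onset of STING phosphorylation at each compound's 8-hour EC80. If the EC50s shift unequally, I'll add times and label every ratio with its hour.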